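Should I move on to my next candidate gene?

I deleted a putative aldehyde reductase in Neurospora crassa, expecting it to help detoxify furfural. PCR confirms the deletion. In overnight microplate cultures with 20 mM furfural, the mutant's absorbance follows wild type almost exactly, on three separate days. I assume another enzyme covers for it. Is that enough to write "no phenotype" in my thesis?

Overnight absorbance can look normal in a mutant that is clearly furfural-sensitive on agar. Known examples are few, so test yours. Run both formats with wild type, in independent triplicates, at zero, moderate and strong doses, such as 30 and 60 mM. Follow colony radii for several days, fitting extension rates once growth begins. Divide the mutant's treated/untreated rate ratio by wild type's, and look for values below one. Score lag and germination at four and six hours separately. Move on only if neither format shows reproducible sensitivity beyond wild-type variation.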